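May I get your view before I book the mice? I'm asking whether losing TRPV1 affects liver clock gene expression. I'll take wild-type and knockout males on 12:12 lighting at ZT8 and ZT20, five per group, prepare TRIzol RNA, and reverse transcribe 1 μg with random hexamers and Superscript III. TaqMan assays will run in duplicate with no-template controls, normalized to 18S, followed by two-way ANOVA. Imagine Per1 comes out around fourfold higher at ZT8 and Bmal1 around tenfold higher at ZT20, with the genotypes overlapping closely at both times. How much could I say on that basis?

Following the RNA from liver to Ct value, I see little room for selective loss. TRIzol recovers both messenger and ribosomal RNA, and random hexamers copy both. I do wonder about 18S, because liver ribosome content varies over the day. But loading a fixed microgram of mostly ribosomal RNA keeps 18S nearly constant, so I am effectively measuring transcript per total RNA. That denominator might shift by roughly tens of percent, far short of fourfold or tenfold. It would also push both targets the same way, whereas yours move oppositely.

My other concern is what sampling leaves behind. Two times cannot separate phase from amplitude, so a modest shift or an altered peak between them could go unseen. A collapsed or grossly shifted rhythm, though, would be unlikely to leave both genes matching at both times.

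I would book the mice. With that result, you could say that the expected opposing day-night differences in hepatic Per1 and Bmal1 persist without TRPV1, with no detectable genotype effect at ZT8 or ZT20 in males under 12:12 lighting. I would give confidence intervals for the genotype ratios. Claiming identical phase and amplitude would need sampling about every four hours, and claiming a normal free-running clock would need constant darkness.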